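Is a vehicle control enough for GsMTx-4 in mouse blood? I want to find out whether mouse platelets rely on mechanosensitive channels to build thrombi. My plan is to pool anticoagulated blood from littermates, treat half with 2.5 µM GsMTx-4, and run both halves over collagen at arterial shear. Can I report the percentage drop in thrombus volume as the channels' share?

That percentage could credit mechanosensitive channels with work done by the ATP-gated channel P2X1. In washed human platelets, your dose lowers P2X1 calcium responses by about 40%, and in flowing human blood, antagonising P2X1 removes roughly a third of thrombus volume. Those figures, and the design below, come from human material, so check your reagent in mice.

First confirm that 1 µM NF449, the antagonist, abolishes the calcium response to 10 µM α,β-methylene ATP in washed mouse platelets. Include external calcium and 0.32 U/mL apyrase to prevent desensitisation. This verifies block in washed cells, from which you infer block in blood.

Then split every pool four ways: vehicle, 2.5 µM GsMTx-4, 1 µM NF449 and both. The drop from NF449 alone to both drugs, divided by the NF449 volume, tests for action beyond P2X1. The drop from vehicle to GsMTx-4, divided by the vehicle volume, is the total effect. Their difference does not measure off-target action, and neither is known to be the better estimate of the channels' share. Report the two together.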